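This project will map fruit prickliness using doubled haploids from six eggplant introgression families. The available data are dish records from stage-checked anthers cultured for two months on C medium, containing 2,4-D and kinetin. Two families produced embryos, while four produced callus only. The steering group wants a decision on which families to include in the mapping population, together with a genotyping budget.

Family selection will await a second induction medium, because callus on C does not establish an inability to form embryos. Dropping those families now could needlessly discard their alleles. Each will contribute three replicates of 15 anthers to C and three to half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, which can give direct embryos within a month. Evidence for this rescue is narrow, so inclusion and budget will follow our own normal embryos per anther, with callus recorded separately. Productive families will stay on C.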